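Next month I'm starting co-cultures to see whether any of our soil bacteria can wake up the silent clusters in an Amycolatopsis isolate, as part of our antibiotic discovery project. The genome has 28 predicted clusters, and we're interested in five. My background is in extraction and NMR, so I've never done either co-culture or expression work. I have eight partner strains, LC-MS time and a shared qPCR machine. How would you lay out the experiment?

I'd screen all eight partners by LC-MS and bioassay first, then use qPCR on the best two or three pairings. That plays to your strengths and keeps the RNA work manageable.

Spend the first week finding two media that support both organisms, starting with ISP2 and a leaner option such as tenfold diluted ISP2. Grow Amycolatopsis on agar at 28 °C for three days, then spot each partner 5 to 10 mm away, since fast growers can otherwise swamp it. Run three independent replicates, with both monocultures and medium blanks alongside.

Photograph the plates and cut plugs from the interaction zone three and seven days after adding the partner. Extract separate plugs with ethyl acetate and aqueous methanol, because ethyl acetate misses polar products such as glycopeptides. Run the day seven extracts first, in random order, looking for features that are new or at least fivefold higher than in either monoculture. Test the same extracts against Bacillus subtilis and your target organisms.

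Meanwhile, design primers for your five clusters. Genes can respond differently even within an operon, so a single marker could miss induction. For each cluster, pick two or three core biosynthetic genes and a tailoring, transport and regulatory gene where present, covering each predicted transcription unit. Add two candidate references such as hrdB and gyrB. Aim for 80 to 150 bp products and 90 to 110% efficiency on genomic DNA, and confirm that partner DNA doesn't amplify.

Repeat the best pairings in triplicate on cellophane, alongside monocultures, and harvest one, two and four days after partner addition, since transcription precedes product accumulation. Keep the underlying agar for LC-MS. Freeze the mycelium immediately, bead-beat, treat with DNase and reverse transcribe with random hexamers. Include controls without reverse transcriptase, because leftover DNA makes silent clusters look expressed, and check that your references stay stable. Practice on a monoculture first. Plot each gene separately over time, and save cDNA to test the remaining genes before calling a cluster unresponsive. If machine time is tight, RNA-seq on your best pairing covers them all.

A new feature that follows cluster induction is your candidate for scale-up, though proving the link takes a knockout or heterologous expression. If nothing appears, try mixed liquid cultures with HP-20 resin, or add Tsukamurella or Rhodococcus, which can induce production through direct contact.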